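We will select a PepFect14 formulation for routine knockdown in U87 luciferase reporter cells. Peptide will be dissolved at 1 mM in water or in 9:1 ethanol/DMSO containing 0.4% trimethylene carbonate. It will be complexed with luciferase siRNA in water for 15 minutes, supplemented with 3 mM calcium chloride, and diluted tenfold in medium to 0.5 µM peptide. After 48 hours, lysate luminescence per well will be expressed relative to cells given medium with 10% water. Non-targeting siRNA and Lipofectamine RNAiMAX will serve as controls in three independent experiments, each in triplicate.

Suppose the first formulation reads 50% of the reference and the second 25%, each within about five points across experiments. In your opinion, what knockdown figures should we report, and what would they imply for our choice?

Your readout was designed for uniformly seeded reporter cells, and it relies on treatment leaving cell number and general expression roughly unchanged. U87 luciferase cells suit it, and 48 hours allows ample turnover of existing enzyme, so the question is whether either formulation disturbs the cells.

Solvent carryover is the obvious difference between them. However, going from 1 mM to 0.5 µM is a 2,000-fold dilution, leaving about 0.045% ethanol, 0.005% DMSO and 0.0002% trimethylene carbonate. To explain your result, these traces would have to halve the signal. That generally takes ethanol or DMSO at percent levels, and the carbonate is only about 20 µM, so solvent toxicity is very unlikely.

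The complexes themselves could also reduce cell number, since PepFect14 is membrane-active. But 0.5 µM is a modest dose, and the added calcium ends up at 0.3 mM, below what usual U87 media already contain. Your non-targeting siRNA, delivered in each formulation, would expose any loss large enough to matter, and I would expect it to read close to the reference.

I would report about 50% knockdown for the water stock and 75% for the ethanol/DMSO/trimethylene carbonate stock, each with its roughly five-point spread, and show the non-targeting and RNAiMAX values alongside. The 25-point gap is well beyond your variation, and the second formulation leaves half as much reporter activity. With the non-targeting controls behaving as expected, choose the second for routine use.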